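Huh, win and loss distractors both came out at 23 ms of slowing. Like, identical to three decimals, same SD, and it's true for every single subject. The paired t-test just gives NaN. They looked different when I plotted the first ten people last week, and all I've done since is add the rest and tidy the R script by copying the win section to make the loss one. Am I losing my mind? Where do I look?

Your loss section is almost certainly still using the win data. If every paired difference is zero, the t-test divides zero by zero, hence the NaN. Look in this order:

1. Check the copied block for a leftover "win" in the filter, condition code or data frame name. The subtraction is an easy one to miss, as in `loss_cost <- win_rt - neutral_rt`.

2. Check the assignments and final merge. The copied block may overwrite the win object, or the same column may be pulled in twice, so don't assume yet that 23 ms belongs to wins.

3. If the code looks right, restart R with an empty workspace and run from the top, since an old object may be hanging around.

The quickest check is to bypass both sections. Read in the raw trials and run `raw |> group_by(subject, condition) |> summarise(n = n(), rt = mean(rt, na.rm = TRUE))` with your column names. If wins and losses differ there, the bug is downstream. If they match, open one original file and compare it with what your import produces. Last week's plot suggests the raw data are fine.

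Once it's fixed, confirm that the first ten people reproduce that plot, then replace the two sections with one grouped calculation so there's no copy to keep in sync.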